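An analyst seeing two rhamnolipid masses would naturally assume that the bacteria made two surfactants. Yet the one-sugar compound can give a weak two-sugar signal, probably by gaining loose sugar in the electrospray source. The formula is right, so accurate mass cannot expose it. Separate chromatographic peaks are needed before counting both.

Any energetic step can add molecular forms that a mass check will happily accept.

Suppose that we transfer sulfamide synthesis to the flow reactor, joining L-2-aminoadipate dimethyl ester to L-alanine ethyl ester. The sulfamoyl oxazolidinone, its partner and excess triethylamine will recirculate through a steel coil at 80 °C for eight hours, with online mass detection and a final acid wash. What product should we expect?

The coil is our ion source, and the α-carbons are the vulnerable sites, probably through reversible deprotonation. The detector would count inverted product as correct, overstating the yield. Here, however, the extra form would really be in the bottle, so better analysis alone cannot cure it.

Published batch conditions can give diastereomer mixtures from aspartate and glutamate esters. Evidence is limited, so treat a mixture here as a suspicion worth planning for.

1. Examine crude material for doubled carbon signals, possibly of equal height, and quantify resolved methoxy signals.
2. Prefer the batch chloride route. Heat the first hydrochloride in acetonitrile with 3.3 equivalents of sulfuryl chloride, without base, for 24 hours, trapping acidic gases.
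3. Combine the crude sulfamoyl chloride with 1.1 equivalents of the second hydrochloride in ice-cold dichloromethane, adding triethylamine last.
4. Stir for 30 minutes at room temperature, work up, and measure the diastereomer ratio again.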